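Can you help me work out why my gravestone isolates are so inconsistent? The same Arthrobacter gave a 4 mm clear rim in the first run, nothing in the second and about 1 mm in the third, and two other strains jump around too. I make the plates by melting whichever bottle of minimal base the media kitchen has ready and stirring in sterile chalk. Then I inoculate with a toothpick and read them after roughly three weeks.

My best bet is that the base differs between runs. Clearing usually comes from acid, and with three strains jumping around, the medium is the obvious shared cause. Glucose and ammonium usually favour acidification, whereas nitrate, amino acids or organic acid salts can push the pH up, and extra phosphate buffer can hide a halo altogether. Ask the kitchen which bottles you had and whether they contained sugar, and check whether all three strains did badly in the same run, which would point to the plates. Then stick to one lightly buffered recipe with a fixed nitrogen source, trying it both without sugar and with, say, 10 g/L glucose, sterilised separately. On minimal agar, glucose can suppress clearing by cave Streptomyces. That may not hold for your Arthrobacter, but the paired plates will tell you.

Next is uneven chalk. It settles quickly, and the same amount of acid clears a smaller rim in a chalkier or deeper plate. Look for differences in cloudiness among any leftovers. Use fine precipitated calcium carbonate at 5 g/L, cool the agar to about 50°C, and swirl between measured 20 mL pours onto a cool, level bench.

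The toothpick probably adds some scatter too, especially if your colony sizes vary. Spot 5 µL of fresh cells suspended in saline at an OD600 of about 0.1 instead. Bag the plates against drying, hold them at one temperature, around 25°C, and measure both colony diameter and rim width on days 7, 14 and 21, since "roughly three weeks" leaves room for halos to change.

To settle it in one run, make plates from each base the kitchen supplies, plus your pair with and without glucose, all with identical chalk, and number them in pouring order. Put each strain on in triplicate, both by toothpick and as a measured spot. Differences between media implicate the recipe, a trend with pouring order implicates the chalk, and scatter only among toothpick colonies implicates the inoculum. Include an uninoculated plate and a reliable clearer if you have one.

If they still vary after that, restreak from frozen stocks and test several single colonies of each, in case the cultures are mixed.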